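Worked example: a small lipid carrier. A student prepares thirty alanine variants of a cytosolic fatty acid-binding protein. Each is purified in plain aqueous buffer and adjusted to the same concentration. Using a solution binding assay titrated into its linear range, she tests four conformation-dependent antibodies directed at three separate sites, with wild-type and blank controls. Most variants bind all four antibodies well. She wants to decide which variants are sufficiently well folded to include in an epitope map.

A specialist would notice that this naturally soluble protein was measured in solution. Confirmation on cells matters for membrane glycoproteins, whose mutants can look intact after detergent extraction and lectin capture yet impaired in the membrane. Nothing here was removed from a membrane or selected by lectin, so the ordinary reading stands. Calculate binding as 100 × (variant − blank)/(wild type − blank), flag variants below 50% with all four antibodies as possibly misfolded, and carry the others forward into the map.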